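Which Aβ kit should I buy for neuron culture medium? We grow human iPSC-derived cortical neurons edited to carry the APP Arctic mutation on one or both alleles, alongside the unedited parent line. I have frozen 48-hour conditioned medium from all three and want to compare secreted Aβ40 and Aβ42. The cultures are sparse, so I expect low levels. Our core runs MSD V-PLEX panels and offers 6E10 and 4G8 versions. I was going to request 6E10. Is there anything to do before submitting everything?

Run the same pooled medium on both versions before you commit. Make one pool per genotype, and give most weight to the homozygous one.

Someone will probably tell you to skip 4G8 because Arctic alters residue 22, within its binding site. However, an altered site can still bind, and a kit's sensitivity also depends on its blank signal and the forms of Aβ available to it. For instance, 4G8 can pick up N-terminally shortened peptides that 6E10 misses. In brain from young homozygous Arctic mice, 4G8 is actually said to be the more sensitive kit. Support for that is slim, the reason is untested, and medium could behave differently.

Here is how to find out:

1. Clear the pools of debris and divide them into low-binding tubes, keeping the number of thaws equal.
2. On each kit, run duplicate twofold dilutions, starting as concentrated as the protocol permits. Include unused medium as a blank.
3. Give the standards the same proportion of unused medium. If you later assay guanidine extracts of the cells, match that too, remembering that 5 M diluted 1:20 is still 250 mM.
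4. Spike known peptide into some aliquots and check how much you recover.
5. Pick the kit that gives quantifiable results at the highest dilution while staying linear and recovering the spike acceptably. Assess Aβ42 apart from Aβ40, as it will probably run out first.

Winning this test does not make a kit accurate for mutant peptide. A low value in the edited neurons might reflect reduced secretion or poorer recognition. Read homozygotes against synthetic Arctic standards and the parent line against normal human ones.

Also give Aβ42/Aβ40, because an equal proportional error in both peptides divides out. Be careful with your heterozygous line. It secretes a mixture of normal and Arctic Aβ, so neither a single calibrator nor the ratio is guaranteed to correct it.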